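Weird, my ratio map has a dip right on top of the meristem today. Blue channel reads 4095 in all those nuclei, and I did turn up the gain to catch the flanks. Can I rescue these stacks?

Not for ratios in those nuclei, I'm afraid. A reading of 4095 is the ceiling of a 12-bit image, so the true blue values are lost and no rescaling will recover them. You can still use the unsaturated flanks, and the VENUS channel alone if it isn't clipped. Mask out any nucleus with saturated pixels rather than averaging its remaining dim ones.

Check which way round your ratio is, though. If it's blue over VENUS, clipping explains a dip. If it's VENUS over blue, clipping makes the denominator too small and pushes the ratio up, so the true dip would be at least as deep as it looks. In that case, look at the raw VENUS channel. Low VENUS in healthy nuclei could be real, while shrunken nuclei or propidium iodide entry would point to dissection damage. Also make sure your script isn't setting saturated pixels to zero, and remember that raising only the blue gain lowers the whole map relative to earlier sessions.

If you still have the apices, reimage them, or dissect fresh ones if timing matters. Use the range indicator on the top of your brightest meristem and lower the blue gain until the brightest nuclei peak around 3000. Check VENUS the same way, then keep the settings fixed across everything you'll compare. If a central VENUS/blue dip remains, compare it with a matched nondegradable line before calling it higher signalling, since pRPS5a-driven VENUS-2A-TagBFP dips at the centre of Arabidopsis inflorescence meristems even without a degron.

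To catch the flanks, use two to four times line averaging or a slower scan, and subtract background before dividing. If they're still too dim, take a second stack at higher gain and scale it using nuclei that are unsaturated in both, taking the low-gain stack first. Photon counting is another good option if your system has it, provided the bright nuclei stay within its linear range.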